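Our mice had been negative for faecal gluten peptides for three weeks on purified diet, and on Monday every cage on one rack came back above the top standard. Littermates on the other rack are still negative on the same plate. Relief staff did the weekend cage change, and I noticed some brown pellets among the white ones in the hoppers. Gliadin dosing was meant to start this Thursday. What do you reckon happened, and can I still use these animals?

The relief staff almost certainly topped up that rack with standard wheat-based chow. Save some brown pellets for testing and ask what was fed, and when.

Today, move the mice into clean cages with fresh hoppers, bedding and unopened purified diet. Change cages again after 24 to 48 hours, since they eat their faeces, and label the rack clearly.

Faeces should clear within about a week, but I wouldn't dose on Thursday. For an excretion study, use them after two negatives a few days apart. If they must be gluten-naive, replace them, and for other immune endpoints restart the three-week washout, accepting that priming may persist.

The clean rack can go ahead if it supplies complete groups. Otherwise, delay everyone and balance the exposed cages across treatments.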